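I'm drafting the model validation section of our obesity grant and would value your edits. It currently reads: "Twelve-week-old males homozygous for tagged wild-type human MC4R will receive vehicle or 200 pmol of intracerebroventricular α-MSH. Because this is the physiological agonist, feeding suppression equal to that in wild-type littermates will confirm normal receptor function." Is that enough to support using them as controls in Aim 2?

No, you need a lower dose too. These males respond normally to about 200 pmol of α-MSH yet fail at about 40 pmol, which works in littermates, so your criterion would pass a less sensitive line. Use this wording:

"Both genotypes will receive vehicle, 40 pmol and 200 pmol of α-MSH, with the low dose confirmed effective in littermates. We will test the genotype-by-dose interaction on baseline-normalized intake. A deficit restricted to the low dose will indicate reduced sensitivity, in which case wild-type littermates will provide the normal reference in Aim 2."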